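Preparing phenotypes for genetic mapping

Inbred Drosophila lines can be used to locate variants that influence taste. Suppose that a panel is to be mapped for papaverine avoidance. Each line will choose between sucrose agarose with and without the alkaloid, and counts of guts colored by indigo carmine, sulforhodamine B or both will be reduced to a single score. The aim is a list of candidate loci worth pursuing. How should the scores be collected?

The conventional design averages each line over two reciprocal dye assignments, but this assumes that both dyes remain detectable in either food. Papaverine food appears to make indigo carmine progressively harder to see. Should its blue become undetectable, flies eating both foods would be recorded as eating only plain sucrose, and flies eating only papaverine food would drop out as unfed. Lines that accept papaverine could then resemble lines that reject it, blurring the very variation to be mapped. Averaging over the two assignments would leave half of the error in place.

Phenotype the whole panel with one assignment instead. Add sulforhodamine B to the papaverine food at 0.5 mg/mL and indigo carmine to the plain sucrose at 0.25 mg/mL, keeping feeding conditions identical among lines.

Under this design, a line's response to the dyes contributes to its score. Estimate that response by also offering each line red sucrose against blue sucrose. Map the papaverine scores, and give priority to candidate loci whose effects are not explained by the sucrose-only scores.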